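Can a reaction pass its completion test and still give you the wrong material?

Transfer RNA is digested with enzymes so that its building blocks can be counted by mass spectrometry. Certain heavily modified uridines emerge partly as an unidentified heavier product, probably formed during cleavage. The digest looks finished, yet counting only the expected form gives too low an answer.

Likewise, returning copper and zinc to the enzyme SOD1 restores its metal content and activity, but can also oxidize its cysteines, which neither test detects. The protein may then fail to aggregate, possibly because of that damage, and the metals get too much credit.

Both treatments make an unplanned chemical change that the test of success overlooks.

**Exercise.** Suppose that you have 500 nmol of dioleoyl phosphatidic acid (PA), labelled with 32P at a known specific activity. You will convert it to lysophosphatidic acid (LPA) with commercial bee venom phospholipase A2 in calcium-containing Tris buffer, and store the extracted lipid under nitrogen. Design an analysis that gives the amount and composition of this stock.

**Solution.** Disappearance of PA, like restored SOD1 activity, cannot tell you what else has reacted. The particular side reaction has to be learned: this commercial enzyme can convert some new LPA to monoglyceride, probably because it carries a phosphatase. Unlike the heavier uridine, that product cannot be found with the same detector, because it has lost the label. A single radioactive spot could therefore lead you to overstate both amount and purity.

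Run a time course with a no-enzyme control, counting the input and both extraction phases. Separate aqueous phosphate from unextracted LPA by butanol extraction. The fraction dephosphorylated is the digest's phosphate counts minus the control's, divided by input counts.

Develop a TLC plate in hexane/diethyl ether/acetic acid (60:40:1) with neutral-lipid standards, and stain with primuline. If monoglyceride accumulates, use less enzyme and purify the LPA. Obtain its amount by dividing recovered LPA counts by the PA's decay-corrected specific activity.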